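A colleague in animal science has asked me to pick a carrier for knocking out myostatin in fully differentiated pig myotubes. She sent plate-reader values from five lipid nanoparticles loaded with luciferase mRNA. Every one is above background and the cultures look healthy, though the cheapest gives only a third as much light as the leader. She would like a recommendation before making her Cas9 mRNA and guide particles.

I can't rule out the cheap one yet. Light output needs just one shorter mRNA, while a knockout needs both the long Cas9 transcript and its guide, so the ranking could flip despite a threefold gap. That warning rests on limited neuronal evidence, and only a test will settle it for muscle. I'll ask her to put identical editing cargo into all five, dose three wells apiece at each of two levels, and sequence after a fortnight. We'll compare average indel fractions and cell health, then recheck the winner in fresh preparations.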